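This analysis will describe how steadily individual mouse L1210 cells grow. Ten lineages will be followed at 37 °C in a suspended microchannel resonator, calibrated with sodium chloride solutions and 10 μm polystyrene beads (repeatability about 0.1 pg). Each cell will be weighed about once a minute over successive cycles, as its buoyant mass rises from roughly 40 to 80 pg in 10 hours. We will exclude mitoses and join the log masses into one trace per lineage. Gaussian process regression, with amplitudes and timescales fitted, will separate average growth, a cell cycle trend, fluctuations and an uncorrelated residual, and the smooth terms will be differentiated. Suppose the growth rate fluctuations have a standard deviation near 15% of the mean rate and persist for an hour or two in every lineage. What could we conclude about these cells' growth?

Because differentiation amplifies noise, I would first compare your signal with the weighing error. Your cells gain about 4 pg per hour, so a 15% fluctuation is roughly 0.6 pg per hour, accumulating to 0.6 to 1.2 pg over an hour or two. Sixty readings with independent errors of 0.1 pg give an hourly slope good to roughly 0.05 pg per hour. Noise would need to be over ten times larger to explain your result, and your residual term will show whether cells weigh much less precisely than beads.

Slow drift could escape that residual, but it would have to move the readings by around 1% of cell mass on the same timescale in every lineage. That is unlikely at controlled temperature, with each transit measured against its local baseline. A long bead trace through the same analysis would put a number on it. Imperfect joins could also create apparent rate changes, but these would cluster around divisions, ten hours apart, and would not produce fluctuations throughout interphase.

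You could reasonably conclude that these cells really do grow unsteadily. Beyond their average growth and cell cycle trend, their rate of buoyant mass accumulation wanders by about 15%, with a memory of an hour or two. That is much shorter than a cycle, so the fluctuations partly average out before division. The result applies to net mass gain under these conditions, and leaves open whether uptake, synthesis or loss of material is responsible.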